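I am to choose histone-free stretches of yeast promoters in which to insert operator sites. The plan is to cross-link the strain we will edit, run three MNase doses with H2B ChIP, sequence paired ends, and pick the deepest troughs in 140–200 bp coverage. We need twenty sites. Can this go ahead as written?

Strain differences would be the obvious objection, but we are mapping the very strain we will edit. What bothers me is that material gets rejected on one measurement and never examined again. Whatever is real but atypical then goes missing as a group. People who reject root DNA extracts for poor absorbance ratios make this error, since a trial PCR can show them to be usable.

My rejects would be short fragments, and even the gentlest digest reduces fragile nucleosomes to those. Perhaps half of yeast promoters carry such particles, so I could easily choose occupied sites. All-size coverage would bury them too.

I will therefore add a track of fragments under 140 bp for each dose, normalized to its own total. Before accepting a trough, I will inspect the lightest digest's short track, with enough depth for a blank to be informative. Any site with a peak there that fades at higher doses comes off my list.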